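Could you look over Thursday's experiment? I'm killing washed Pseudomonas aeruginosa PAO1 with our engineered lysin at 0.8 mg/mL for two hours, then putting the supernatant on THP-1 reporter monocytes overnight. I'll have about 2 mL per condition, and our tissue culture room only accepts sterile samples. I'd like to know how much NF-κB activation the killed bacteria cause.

Meet the room's rule by showing that the lysin left no detectable survivors. Plate 100 µL with residual enzyme neutralized, incubate at 37°C at least overnight, and proceed only if nothing grows. Otherwise, raise the dose. Then take your answer from unfiltered supernatant, because a syringe filter can strip out the entire signal, possibly by catching lysin-bound aggregates. Put just half through a 0.22 µm filter and assay the halves side by side. That loss has been seen with only one lysin, and the pair will show whether yours shares it.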